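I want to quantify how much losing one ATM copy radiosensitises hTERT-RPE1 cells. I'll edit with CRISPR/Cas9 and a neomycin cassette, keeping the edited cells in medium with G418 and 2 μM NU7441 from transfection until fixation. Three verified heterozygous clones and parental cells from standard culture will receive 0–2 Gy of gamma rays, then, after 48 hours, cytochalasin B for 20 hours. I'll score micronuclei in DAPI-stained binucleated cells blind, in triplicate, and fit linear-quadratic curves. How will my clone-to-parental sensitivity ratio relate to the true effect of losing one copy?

The NU7441 stays on your edited cells until fixation, and the parental cells never receive it. It inhibits DNA-PKcs, and 2 μM is enough to substantially impair non-homologous end joining, the main route for repairing radiation-induced double-strand breaks. Your clones will therefore be irradiated and left to repair in a potent radiosensitiser.

Your ratio will very probably overstate the effect of losing one ATM copy, perhaps greatly. As a rough guide, DNA-PK inhibition can increase sensitivity twofold or more, whereas ATM heterozygosity should have a modest effect. You could see a convincing difference even if the missing copy did nothing. Heavily damaged cells may also arrest and never become binucleated, flattening the curve at higher doses, so there is no simple correction factor.

Transfection, the cassette, G418 and cloning could contribute differences too, but these are likely to be much smaller. Three clones help with random clonal variation, but all three share the inhibitor, so their agreement cannot expose that bias.

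Use NU7441 only for the first few days around editing, then withdraw it. Once the clones are verified, drop G418 too, and grow all lines in identical medium for several passages before irradiation. Ideally, include ATM wild-type clones taken through the same procedure, and record the binucleated fraction at each dose. The ratio from that comparison will be a fair estimate of the effect of one lost copy.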